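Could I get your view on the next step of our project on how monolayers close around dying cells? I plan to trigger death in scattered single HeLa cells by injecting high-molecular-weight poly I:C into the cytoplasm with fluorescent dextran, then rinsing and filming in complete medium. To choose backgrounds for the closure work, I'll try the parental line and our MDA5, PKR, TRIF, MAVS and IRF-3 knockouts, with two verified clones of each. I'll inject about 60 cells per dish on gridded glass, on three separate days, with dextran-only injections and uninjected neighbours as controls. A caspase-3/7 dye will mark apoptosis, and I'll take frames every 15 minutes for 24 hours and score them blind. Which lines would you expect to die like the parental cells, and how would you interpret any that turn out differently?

The obvious prediction is that long cytoplasmic poly I:C acts through MDA5, MAVS and IRF-3, leaving TRIF irrelevant. That map describes interferon induction, though, and it depends on the cell making new protein. You are scoring death after a sudden injected dose, which should activate PKR and shut translation down. The MDA5 pathway could therefore fire while contributing little to the killing.

Translational arrest drains short-lived survival proteins such as cFLIP and Mcl-1, which gives PKR a plausible central role. Losing cFLIP mainly removes a brake on caspase-8, however, so something must still activate it. TLR3 can do that through TRIF without new protein. Although TLR3 faces the endosomal lumen, injection does not guarantee that it stays unstimulated, since RNA could reach it through autophagy or uptake of pipette leakage before the rinse. The risk is in treating the TRIF knockout as a line that is bound to die.

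Needle damage should show in your dextran-only controls, and widespread killing by leaked RNA would show in uninjected neighbours. Two clones and three days make clonal quirks or uneven injections unlikely to pass as a genotype effect. Your films will also separate delayed death from lasting survival, which a 24-hour endpoint would blur.

I would run it as planned, expecting the MDA5, MAVS and IRF-3 knockouts to die much like the parental cells, and the PKR and TRIF knockouts to be protected or markedly delayed. I am surer about PKR than TRIF. Protection in both would suggest cooperating signals and would not by itself mean faulty injection. Normal death without TRIF would suggest that translational arrest suffices, while normal death without PKR would point to another route, such as RNase L. Protection in the MDA5, MAVS or IRF-3 lines, especially from late death, would implicate that pathway after all. For the closure work, take the backgrounds in which both clones match the parental timing and extent of death.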